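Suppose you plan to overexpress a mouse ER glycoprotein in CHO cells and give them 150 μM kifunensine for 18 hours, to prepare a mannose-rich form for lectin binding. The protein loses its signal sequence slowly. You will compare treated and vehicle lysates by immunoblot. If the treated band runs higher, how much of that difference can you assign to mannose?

Start from what sets a band's position. The whole molecule moves through the gel, so as rough bookkeeping:

Observed gap = N-glycan contribution + any other contribution.

Kifunensine blocks mannose trimming, which makes the first term the expected one. However, one measurement cannot fix two unknowns, and the second term is not always zero. Overexpressed human EDEM1, also slow to lose its signal sequence, can stay shifted without its N-glycans after long, high-dose treatment of 293-derived cells. The cause is unknown, with delayed signal cleavage only one candidate. For your mouse protein, this is a risk to check.

Removing the N-glycans from both samples eliminates the first term:

Gap after complete removal = any other contribution.

The experiment follows directly. Denature both lysates and incubate each with and without PNGase F, following the supplier's protocol. Run all four on one gel, with the digested lanes adjacent and similarly loaded for target protein. If they differ, repeat with more enzyme or more time.

If the digested bands align, assign the shift to N-glycans. If they stay apart after complete digestion, report a contributor beyond N-glycan mannose.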